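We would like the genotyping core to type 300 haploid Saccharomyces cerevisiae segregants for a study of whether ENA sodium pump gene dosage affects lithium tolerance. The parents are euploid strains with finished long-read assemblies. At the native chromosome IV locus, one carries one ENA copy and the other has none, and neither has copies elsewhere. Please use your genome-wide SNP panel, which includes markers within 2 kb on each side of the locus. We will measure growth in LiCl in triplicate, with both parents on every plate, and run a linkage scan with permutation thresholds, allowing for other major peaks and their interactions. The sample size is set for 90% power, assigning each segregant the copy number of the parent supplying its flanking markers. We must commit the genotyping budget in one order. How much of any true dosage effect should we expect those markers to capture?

The markers will capture the effect to the extent that they predict which segregants carry ENA, so I am looking for ways that prediction could fail.

My main worry at this locus would ordinarily be its tandem array. Unequal crossing over between repeats can produce copy numbers that neither parent has, and additional pumps may bring diminishing gains in tolerance. Here, however, the parents have one copy and none. There is no ENA array to misalign, and with only two states there is no curve whose shape I could get wrong. The finished assemblies exclude copies segregating elsewhere, and euploid parents make extra copies of chromosome IV unlikely in more than an occasional spore.

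That leaves ordinary recombination. At a typical yeast rate of roughly a third of a centimorgan per kilobase, I expect each marker to separate from the locus in under 1% of segregants. Perhaps four of the 300 will have flanking markers that disagree, and those will be visible. Double crossovers over that distance should be negligible. Gene conversion could add or remove the copy without changing either marker, but I expect that to be rare too. Even misassigning 1% of segregants would preserve about 98% of the difference between the groups and 96% of the variance it explains.

The LiCl concentration will influence how large that difference is, since both groups would grow at very low concentrations and neither at very high ones. It doesn't alter how faithfully the markers track the gene, though, and you have both parents on every plate to show the assay's range. Other tolerance loci likewise affect detection, and your scan already allows for them.

I am therefore confident that the markers should capture nearly all of the true effect of one copy versus none, probably 95% or more of its variance. I would place the order for the SNP panel as planned.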